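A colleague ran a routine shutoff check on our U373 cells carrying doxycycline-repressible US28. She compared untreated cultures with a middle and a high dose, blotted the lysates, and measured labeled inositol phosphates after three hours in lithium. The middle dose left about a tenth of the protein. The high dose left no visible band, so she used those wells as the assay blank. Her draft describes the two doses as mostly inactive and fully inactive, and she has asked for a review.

Repeat the assay with receptor-negative cells as the blank, and withhold both descriptions until then. US28 can signal substantially at levels a blot cannot detect, probably because very little receptor nearly saturates the pathway. Using repressed wells as background makes their activity zero by definition and understates the middle dose too. With a tenth of the protein remaining, the expectation should be around half the signal.

In the repeat, cover zero and 1–1000 pg/ml doxycycline, and quantify protein against serial lysate dilutions at several exposures. Normalize counts to total incorporated label. Subtract the receptor-negative value from every condition, divide by the corrected untreated value, and graph that fraction against remaining protein. The figure of one half is only a rough guide from limited evidence, so her own graph should determine the wording.

A coupling-defective US28 control would help establish that any leftover activity comes from receptor signaling. For now, the high dose can be described as "protein below the detection limit." A fully inactive condition calls for a knockout.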